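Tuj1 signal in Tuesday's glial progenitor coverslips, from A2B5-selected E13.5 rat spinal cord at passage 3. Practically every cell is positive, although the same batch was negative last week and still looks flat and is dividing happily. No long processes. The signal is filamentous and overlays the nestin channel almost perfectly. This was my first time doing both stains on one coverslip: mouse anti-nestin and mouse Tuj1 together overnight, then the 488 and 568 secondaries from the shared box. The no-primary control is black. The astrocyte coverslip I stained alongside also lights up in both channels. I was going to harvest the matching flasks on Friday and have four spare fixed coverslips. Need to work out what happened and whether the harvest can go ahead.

Almost certainly my secondaries are detecting both primaries, since both are mouse. Nestin then appears in both channels, explaining the perfect overlay and the astrocytes, which often express nestin in culture. The no-primary control couldn't catch this.

I'll stain one spare with Tuj1 alone and another with nestin alone, giving each both secondaries. Tuj1 alone should be essentially negative, while nestin alone should reproduce the double signal. A third with nestin and only the 488 secondary will check for bleed-through, all at Tuesday's exposures.

Friday's harvest can go ahead unless Tuj1 alone is widely positive, in which case I'll hold the flasks and recheck with a different neuronal marker. For future doubles, I'll use rabbit anti-beta III tubulin with cross-adsorbed secondaries, or subclass-specific secondaries if my nestin is IgG1 (Tuj1 is IgG2a).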